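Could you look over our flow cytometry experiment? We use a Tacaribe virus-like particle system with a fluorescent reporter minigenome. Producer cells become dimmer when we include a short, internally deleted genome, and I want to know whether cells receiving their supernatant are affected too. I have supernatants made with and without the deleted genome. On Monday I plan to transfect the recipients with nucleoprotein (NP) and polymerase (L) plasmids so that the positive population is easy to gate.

Make untransfected recipients your main samples. Extra NP and L brighten the cells but can largely hide interference, even when less minigenome was packaged. The likely reason is that the deleted genome competes for these proteins, and a surplus relieves the competition.

Divide each supernatant between untransfected cells and cells given NP and L. Set the gate for each group using supernatant from producers lacking L. Record both the positive fraction and its brightness, and confirm that the untransfected control clearly exceeds background and declines when you dilute the supernatant.

Within each group, divide the signal with the deleted genome by the signal without it. A ratio below one in untransfected cells and near one in supplemented cells indicates masking.

If fluorescence is too faint, try a nanoluciferase reporter first. Should helpers remain necessary, scale them to well area, titrate them, and repeat the dilution check before believing a negative result. Evidence for masking is limited to one system and helper dose, so keep both groups on the cytometer.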